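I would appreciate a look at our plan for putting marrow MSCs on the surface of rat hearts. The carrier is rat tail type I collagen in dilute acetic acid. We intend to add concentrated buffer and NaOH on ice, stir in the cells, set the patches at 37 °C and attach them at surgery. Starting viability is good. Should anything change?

Your plan can stand. Adding base first causes trouble with PuraMatrix, a self-assembling peptide that clumps on neutralization, costing cell viability, and fails to stay on the heart if the clumps are sonicated. Your carrier is collagen, which remains workable when neutralized cold and forms its network on warming. Neutralizing before adding cells is therefore the correct order. Keep everything chilled, bring it to physiological salt and about pH 7.4, mix thoroughly, add the MSCs and warm to set. Follow with your routine viability and attachment checks.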